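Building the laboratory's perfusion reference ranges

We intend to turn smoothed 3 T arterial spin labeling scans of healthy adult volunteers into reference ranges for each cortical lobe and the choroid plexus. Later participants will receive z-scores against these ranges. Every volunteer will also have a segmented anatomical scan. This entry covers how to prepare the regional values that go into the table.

1. Put gray matter, white matter and cerebrospinal fluid (CSF) fractions, p, into perfusion space. Omitting CSF assigns its signal to tissue; including it shifts cortex about 10% and plexus about 30%, downward beside fluid.
2. Fit each delay's difference image by least squares over 5 × 5 in-plane kernels: ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF. This separates the compartment signals, m.
3. Never tabulate mCSF as blood–CSF exchange, because it peaks much too early.
4. Derive the ranges from mGM, and process later participants identically so their z-scores are comparable.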